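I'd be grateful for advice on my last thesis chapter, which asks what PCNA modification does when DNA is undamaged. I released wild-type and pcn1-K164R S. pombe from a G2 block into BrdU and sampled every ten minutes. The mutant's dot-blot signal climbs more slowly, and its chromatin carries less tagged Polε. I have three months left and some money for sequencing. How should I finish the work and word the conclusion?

Most people would sequence those two strains and call the difference the contribution of modification. That would overstate it. Removing the ubiquitin ligase Rad18 hardly changes bulk progression, and removing Rad18 or the SUMO ligase Pli1 causes no detectable loss of bound Polε. For now, write only that the allele impairs replication and probably makes a partly defective PCNA.

1. Put your effort into strains first. Repeat both measurements in wild type, K164R, rad18Δ, rad18Δ K164R and pli1Δ. Results elsewhere are mixed, so this also checks that the pattern holds in your hands.
2. Score when S phase begins separately from how quickly it proceeds.
3. Assign a defect to PCNA ubiquitylation only when rad18Δ and K164R both have it and the double is no worse. A slight entry delay should qualify. Label anything unique to K164R an allele effect, and continue with rad18Δ as your main mutant.
4. Collect synchronous BrdU samples through to completion. Calculate global progress, G, by dividing each dot-blot signal by the final signal.
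5. Sequence the BrdU immunoprecipitates. In bins of about 300 bp, divide depth-normalised counts by unreplicated input, multiply by G and divide by the bin's fully replicated value.
6. Fit a cumulative normal curve against G for every bin, and compare strains at 0.25, 0.5 and 0.75. Expect rad18Δ to trail in late regions between origins while keeping pace at early origins.
7. Check origin usage in separate hydroxyurea-treated cultures.
8. Look for less chromatin-bound PCNA late in S phase, and for more single-stranded gaps by S1 digestion or labelled gap filling.
9. Confirm ubiquitylation status in denaturing extracts, as native preparations lose the modification.

In your discussion, offer PCNA retention for Okazaki fragment completion by Polδ as a model, since reduced Polδ binding in rad18Δ has been visible only under hydroxyurea. Acknowledge that the reason for K164R's weakness is unknown, and that single deletions cannot exclude redundant or other modifications.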